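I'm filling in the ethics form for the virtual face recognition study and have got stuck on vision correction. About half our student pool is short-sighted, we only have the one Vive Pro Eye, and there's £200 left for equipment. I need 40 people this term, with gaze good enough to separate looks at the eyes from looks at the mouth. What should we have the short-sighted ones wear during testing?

Have them wear their own soft contact lenses wherever possible. These usually track about as well as bare eyes and cost you nothing, whereas glasses can add reflections and spoil the headset's fit. Don't test them uncorrected unless the prescription is very mild, because the virtual image sits well beyond reading distance.

For those without contacts, allow small, clean, single-vision glasses, provided they pass validation. Increase the lens distance so that nothing gets scratched. Fold the rubber flaps at the bottom of the headset down as it goes on, since glasses can push them over the tracker's illuminators, and let the headset warm up first to reduce fog. This usually gets glasses wearers through calibration, though their gaze still tends to be less accurate. Keep the £200 until you have piloted a few this way. If many still fail, buy two pairs of prescription inserts in common strengths, such as minus 2 and minus 3.5 dioptres, checking that they are compatible with the Pro Eye's tracking.

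On the form, you could write: "Participants will have normal or corrected-to-normal vision, using their own soft contact lenses, single-vision glasses or lens inserts provided by us. Vision and tracking accuracy will be checked in the headset, and anyone who cannot be tracked will still receive full compensation."

Set the validation limit in advance at about 1.5 degrees, and size the faces so that the eyes and mouth are at least 5 degrees apart. Book about 48 people to finish with 40, and remind them the day before to wear their contacts and skip mascara, which can confuse pupil detection.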